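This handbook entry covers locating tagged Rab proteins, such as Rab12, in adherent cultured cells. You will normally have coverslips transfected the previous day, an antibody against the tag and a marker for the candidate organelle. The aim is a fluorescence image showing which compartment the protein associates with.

Remove the cytosol before fixing. Otherwise, soluble overexpressed Rab12 can hide its Golgi pool regardless of tag position.

1. Chill 1× buffer (110 mM potassium acetate, 20 mM HEPES pH 7.2, 2 mM magnesium acetate) and a 5× version. Cold slows trafficking.
2. Rinse living cells twice with 1× to remove medium.
3. **Extract on ice for 5 minutes with 40 µg/mL digitonin in 1×.** Digitonin preferentially opens the cholesterol-rich plasma membrane, releasing soluble protein.
4. Wash with 1×, then 5× for 5 minutes, then 1×, to clear released protein. High salt has no separately established benefit and may strip weak binders, so substitute 1× if signal is lost.
5. Fix for 15 minutes in 4% paraformaldehyde and immunostain. Fixation comes last because crosslinking traps whatever remains.
6. Inspect unextracted, untransfected and soluble GFP controls, because laboratories disagree on how well this works. Require GFP washout, specific staining and undistorted organelles.

The images show only protein that resists extraction. Omit the treatment if membranes are already clear or you are measuring the soluble pool.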